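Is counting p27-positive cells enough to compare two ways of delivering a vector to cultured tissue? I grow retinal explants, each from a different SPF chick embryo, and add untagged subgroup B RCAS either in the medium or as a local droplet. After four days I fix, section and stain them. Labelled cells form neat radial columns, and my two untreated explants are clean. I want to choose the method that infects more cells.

Such columns can come from infection or from the donor's endogenous proviruses, which commonly produce Gag (p27 and p19) even in SPF embryos. Donors from one flock differ, so two clean explants cannot clear the others, and a donor difference could pass for better delivery.

Count cells positive for subgroup B envelope instead, since the endogenous loci are subgroup E. Use B-specific antiserum or an in situ probe against the B-specific regions of gp85. First confirm that it labels known infected retina and leaves untreated Gag-positive tissue blank.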